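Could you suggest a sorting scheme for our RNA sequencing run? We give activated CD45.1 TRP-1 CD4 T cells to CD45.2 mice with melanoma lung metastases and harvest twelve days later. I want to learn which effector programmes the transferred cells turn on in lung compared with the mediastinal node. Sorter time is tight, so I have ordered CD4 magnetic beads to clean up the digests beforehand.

Most people would start with those beads, then sort CD4-positive donors. However, many donors in tumour-bearing lung can lack CD4 within a week. They tend to carry more granzyme, kill better and co-produce fewer cytokines, so discarding them would make your lung libraries look misleadingly helper-like.

Skip CD4 enrichment. Identify live CD45.1-positive singlets, setting the boundary with tumour-bearing mice given no cells. Then sort CD4-positive and CD4-negative donors separately, recording their proportions in each organ. For the overall lung-versus-node comparison, also collect an unsplit donor sample. Sequencing analysis cannot recover cells discarded at the magnet.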